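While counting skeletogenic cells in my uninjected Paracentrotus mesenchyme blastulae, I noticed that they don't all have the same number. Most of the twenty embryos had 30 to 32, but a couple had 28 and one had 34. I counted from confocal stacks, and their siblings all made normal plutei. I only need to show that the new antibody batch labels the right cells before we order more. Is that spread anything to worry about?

No, that spread is normal. Paracentrotus has about 32 primary mesenchyme cells, and 28 to 34 is what you'd expect from small differences in division and ingression timing, plus the odd pair of touching cells counted as one. The normal sibling plutei are further reassurance, so there's no need to count more.

For the antibody, what matters is where the signal sits. If it labels the ingressed cells, with the ectoderm and remaining vegetal plate as clean as with the old batch, go ahead and order. Save a representative stack with the dilution and imaging settings as your reference, and ask the supplier for the same lot you just tested.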